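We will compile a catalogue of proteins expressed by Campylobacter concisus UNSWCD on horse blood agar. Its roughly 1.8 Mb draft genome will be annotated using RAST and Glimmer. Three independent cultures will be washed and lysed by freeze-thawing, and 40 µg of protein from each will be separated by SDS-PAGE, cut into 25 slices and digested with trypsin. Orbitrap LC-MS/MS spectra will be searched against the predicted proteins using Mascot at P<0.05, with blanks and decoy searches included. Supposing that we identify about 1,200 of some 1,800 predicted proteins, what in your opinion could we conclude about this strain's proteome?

Mascot can identify only sequences in its database, so a gene missed during annotation would also be missing from the catalogue. For this to alter the overall picture, RAST and Glimmer would have to overlook hundreds of genes. Bacterial genomes carry roughly one gene per kilobase, however, and 1,800 predictions in 1.8 Mb already fill the expected coding space. Omissions should be few and mostly short, and they would not undermine the proteins you do identify.

Three cultures and 25 gel slices each provide good sampling depth, while the blanks and decoys let you assess contamination and false matches. About 1,200 identifications is a credible yield from this design.

You could conclude that UNSWCD expresses at least about two-thirds of its predicted proteins on horse blood agar, giving a broad catalogue and direct support for those gene predictions, including any annotated as hypothetical. That fraction is a lower bound, since the remaining 600 or so will include scarce or poorly recovered proteins as well as those not made under these conditions.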